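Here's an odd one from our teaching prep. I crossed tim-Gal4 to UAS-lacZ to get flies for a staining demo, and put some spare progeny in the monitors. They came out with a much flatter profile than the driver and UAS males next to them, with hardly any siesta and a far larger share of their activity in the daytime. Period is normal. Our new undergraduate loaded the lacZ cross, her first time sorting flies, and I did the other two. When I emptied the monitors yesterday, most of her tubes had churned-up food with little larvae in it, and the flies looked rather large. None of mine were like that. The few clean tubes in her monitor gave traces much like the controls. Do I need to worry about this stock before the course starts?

Your stock is almost certainly fine. The larvae mean that mated females went into those tubes, which also explains the larger flies. Mated females take much less of a siesta than males and are more active through the day, giving just the flat profile you saw with a normal period. The clean tubes probably held males, and their resemblance to the controls argues against any effect of lacZ.

If you still have the flies, check their sex under the microscope. Otherwise, treat the tubes with larvae as female and leave them out of the comparison. For reassurance, load 16 confirmed males from the cross beside the controls for three or four days in LD. Only if those also looked flat would I set up a fresh cross and look into the stock's background. You can go ahead with the staining demo in the meantime, as either sex will do.

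It's an easy mistake on a first sort. Show your undergraduate the sex combs on the male forelegs and the dark genital structures, which are more reliable than size or abdominal colour in newly emerged flies, and check her next batch before it's loaded. Do keep the traces, too, because they would make a nice class exercise on sex differences in behaviour.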